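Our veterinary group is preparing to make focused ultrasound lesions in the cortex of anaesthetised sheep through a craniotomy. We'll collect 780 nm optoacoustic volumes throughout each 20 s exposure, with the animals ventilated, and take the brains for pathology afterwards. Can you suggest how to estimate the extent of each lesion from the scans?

Your first instinct will probably be to contour whatever brightens most. However, in excised mouse brain the core brightens and then darkens before the ultrasound stops, and its border can outgain it. Support in living sheep is very limited, and labs report mixed results. Start by matching focal, neighbouring and untreated traces to pathology at a few sites, one of them heated harmlessly.

Express voxels as fractional change from their median over a 10 s baseline, rejecting those that fall straight away. Pool them into nested ellipsoidal shells proportioned like the focus. Fit an exponential heating curve over the exposure alone, and flag shells that clear the noise but give R² < 0.95. If breathing disturbs the traces, a barely tested alternative is flagging 250 µm shells with slopes below −5% per second during sonication. Either threshold needs calibration against pathology.

Calculate V = (4/3)πhr³ at both lateral radii of the outermost flagged shell, with h the axial-to-lateral focal ratio. The range is rough, and damage often extends a shell farther. Use it only if your sheep show turns at lesioned sites and nowhere else.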